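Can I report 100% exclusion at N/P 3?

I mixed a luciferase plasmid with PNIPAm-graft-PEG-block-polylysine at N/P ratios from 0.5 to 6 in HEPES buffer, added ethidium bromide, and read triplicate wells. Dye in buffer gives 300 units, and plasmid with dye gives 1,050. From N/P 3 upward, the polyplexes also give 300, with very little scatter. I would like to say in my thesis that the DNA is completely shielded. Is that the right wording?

Measure polymer plus dye without DNA at every polymer concentration, and subtract those blanks before you quote a percentage. This type of copolymer can quench ethidium fluorescence by about a quarter on its own. Your true background may therefore lie well below 300, with accessible DNA making up the difference. Tight triplicates cannot expose this, because all three wells share the bias.

1. For each N/P ratio, prepare a DNA-free well with the same polymer concentration, dye, buffer, incubation and any heating.
2. On one plate, read dye alone (B), free plasmid with dye (D), the polyplexes (S) and their matched blanks (P).
3. Find the quenched fraction at each concentration, q = 1 − P/B. If it is zero within error throughout, your original blank is adequate.
4. Calculate relative fluorescence as 100 × (S − P)/(D − B). The denominator keeps B because the free plasmid well contains no polymer.

Suppose q turned out to be 0.25. P would be 225, and your apparent zero would become 100 × (300 − 225)/750, or 10%. That would still be strong exclusion, but you could not call it complete. The one-quarter figure is preliminary and its mechanism is unknown, so use your own measured P. Until you have it, give only a provisional range.

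Then check that the corrected curve levels off, and confirm binding by gel retardation. The subtraction is approximate, since bound polymer may quench differently from free polymer and intercalated dye may be quenched too.

In the thesis, call the result relative dye accessibility. It does not give the fraction of DNA left uncondensed, and any claim about compact particles needs light scattering.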